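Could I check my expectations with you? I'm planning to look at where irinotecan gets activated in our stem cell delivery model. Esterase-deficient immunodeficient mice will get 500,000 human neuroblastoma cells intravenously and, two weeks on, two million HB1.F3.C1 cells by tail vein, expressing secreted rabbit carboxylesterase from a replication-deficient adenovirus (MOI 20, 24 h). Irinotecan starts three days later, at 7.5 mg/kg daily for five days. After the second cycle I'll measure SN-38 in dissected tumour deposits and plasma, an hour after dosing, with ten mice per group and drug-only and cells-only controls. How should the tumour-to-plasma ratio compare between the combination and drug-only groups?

Esterase-deficient mice activate little irinotecan in plasma, so drug-only tumours should largely reflect background SN-38 exposure. Enzyme secreted within deposits adds a local source.

If the ratios nevertheless matched, one step invisible to the controls would be homing, which transduction might have impaired. It would have to fail substantially to erase local activation. A replication-deficient vector at MOI 20 is a moderate exposure, and carboxylesterase has no evident route to disrupting chemotaxis, so this is unlikely.

Enzyme escaping from tumours or stranded cells could also raise plasma SN-38. However, it is diluted throughout the circulation, whereas enzyme within deposits acts in a tiny volume, so leakage should narrow the difference without removing it.

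Finally, adenoviral expression fades as cells divide. Dosing three to seven days after injection fits the expression window, provided the second cycle repeats the whole schedule, including fresh cells.

On that schedule, the tumour-to-plasma ratio should be higher with the combination, with more SN-38 in deposits and plasma levels similar to, or slightly above, those with drug alone. That pattern would support activation at the tumour, although its size will vary with how well individual deposits are colonised.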